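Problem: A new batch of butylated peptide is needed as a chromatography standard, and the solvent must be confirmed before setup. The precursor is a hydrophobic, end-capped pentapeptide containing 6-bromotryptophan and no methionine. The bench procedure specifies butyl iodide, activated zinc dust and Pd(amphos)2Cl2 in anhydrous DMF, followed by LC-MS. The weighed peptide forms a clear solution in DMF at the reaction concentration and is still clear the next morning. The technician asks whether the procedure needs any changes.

Run the coupling in neat anhydrous DMF as written. Hydrophobic bromotryptophan peptides tend to stall and shed bromine when they dissolve poorly in DMF, and that is when a 3:1 to 3:2 DMF/DMSO mixture is worth using. This peptide stays fully dissolved at the reaction concentration, so there is no solubility problem for DMSO to correct. Degas the solution, combine it with the reagents under argon, and stir vigorously at 40 °C for 24–48 hours. Then make the usual LC-MS check of product, remaining bromide and debrominated peptide, and purify by reversed-phase HPLC.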